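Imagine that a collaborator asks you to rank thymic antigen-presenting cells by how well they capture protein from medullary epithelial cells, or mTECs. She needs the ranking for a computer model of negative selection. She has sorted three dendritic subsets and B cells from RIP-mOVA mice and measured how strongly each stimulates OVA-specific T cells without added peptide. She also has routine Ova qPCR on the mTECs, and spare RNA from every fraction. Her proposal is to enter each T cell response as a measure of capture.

Before you rank anything, ask whether those cells could have made the antigen. Her model assumes that they cannot. Yet in this mouse, routine qPCR finds Ova across multiple presenting populations, including dendritic cells. In RIP-OVAhi, it finds Ova in mature mTECs alone. The promoter is the same, so you have to examine each line, and chimeras tracing tolerance to stroma won't do that for you.

Why might the signal spread so widely? One possibility is transcription of the opposite strand. Standard cDNA can include both strands, and PCR cannot tell which one it started from. So ignoring a positive risks counting synthesis as capture, while discarding every positive subset risks losing cells that really do capture.

Here is how you decide. First, test all her fractions against their nontransgenic counterparts. Second, express Ova and an epithelial marker as 2^(−ΔΔCt), setting mature mTECs to one. When Ova greatly exceeds the marker, carryover is a poor explanation.

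Third, and this is the step the ranking depends on, go back to the spare RNA. Make one cDNA with the reverse primer, which copies sense, and one with the forward primer, which copies antisense. Make another with enzyme and no primer, because RNA can prime itself. If it does so appreciably, use tagged primers. No amount of DNase or re-sorting replaces this step.

Fourth, use standard curves to get copies above background, S for sense and A for antisense, and give her S and S/(S+A) for every subset. Fifth, check which cells hold sense RNA by in situ hybridization with cell markers. Take that check seriously, because the antisense account is tentative and your strand assay needs validation.

Now you can return to the model. A subset that presents without sense RNA can be entered as acquiring antigen. Any other presenting subset must be marked as having an uncertain source. She could get cleaner inputs from RIP-OVAhi, but she would then be modeling a secreted protein.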